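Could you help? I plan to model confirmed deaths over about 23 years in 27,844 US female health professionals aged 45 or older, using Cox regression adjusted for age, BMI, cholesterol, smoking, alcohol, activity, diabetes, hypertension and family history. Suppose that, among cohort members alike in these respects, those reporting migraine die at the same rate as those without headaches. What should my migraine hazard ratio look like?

Your model compares death rates between women with migraine and women without headaches who share the listed characteristics. That is the same comparison in which you have supposed the rates to be equal, so any departure would need something to separate the fitted comparison from that one.

Income and education are natural candidates, since they can relate to both migraine and mortality and are not in your model. However, your supposition already concerns women alike only in the measured covariates, so whatever socioeconomic differences remain are included in those equal rates. They could matter for a causal interpretation, but cannot move the expected estimate. Their likely influence is also small among health professionals after adjustment for smoking, weight and activity. As a rough illustration, a disadvantage that raised mortality by 30% and was five percentage points more common with migraine would shift the ratio by only about 1.5%.

Your participants are also probably healthier than US women generally. That would matter if you compared them with national death rates, but both groups come from the same cohort, so the shared advantage cancels. Their deaths are likewise confirmed through the same process. Missed deaths would have to differ by about a tenth between groups to produce a ratio of 0.9 or 1.1, and nothing here suggests that.

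You should expect an adjusted hazard ratio close to 1.0, using women without headaches as the reference. Precision will depend on the number of deaths: with roughly 3,000 to 5,000 deaths and a fifth of the women reporting migraine, the 95% interval would extend about 7–10% either side of the estimate. The crude ratio may differ, for example by falling below one if the women with migraine are younger, but your adjustment addresses that. I would report it as no association between reported migraine and all-cause mortality in this cohort.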